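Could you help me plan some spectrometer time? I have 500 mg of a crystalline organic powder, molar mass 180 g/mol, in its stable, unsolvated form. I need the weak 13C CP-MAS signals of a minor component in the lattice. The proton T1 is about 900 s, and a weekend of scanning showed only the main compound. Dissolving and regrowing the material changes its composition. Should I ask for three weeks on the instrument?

Three weeks would only triple your weekend signal-to-noise. Shorten T1 first by milling the powder dry with a paramagnetic salt. This can bring T1 near 1 s without dissolving anything, probably because spin diffusion links interior protons to the copper. Sensitivity at fixed time scales as 1/√T1, so you could gain about thirtyfold.

1. Record a powder diffraction pattern and save some untreated solid.
2. Add 2.4 mg of anhydrous CuCl2 to 200 mg of sample, giving 1.6 mol%.
3. Ball-mill without solvent at 30 Hz for 30 minutes.
4. Repeat the diffraction. If peaks shift or appear, or a halo develops, mill a fresh portion more gently.
5. Measure saturation recovery with logarithmically spaced delays from 0.01 to 30 s, plus a few much longer ones to reveal poorly doped material.
6. Acquire overnight with a recycle delay of 1.3 times the new T1.

These settings rest on thin evidence, so let your own diffraction and recovery data decide. Confirm any fitted populations independently, since milling could alter them without changing the pattern.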